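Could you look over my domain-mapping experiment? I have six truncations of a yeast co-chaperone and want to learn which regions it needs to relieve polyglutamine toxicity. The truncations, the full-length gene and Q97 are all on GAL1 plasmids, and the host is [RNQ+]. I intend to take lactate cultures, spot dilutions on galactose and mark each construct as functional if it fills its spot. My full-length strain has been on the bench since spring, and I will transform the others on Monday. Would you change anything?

Give part of every culture a night in selective 2% galactose before spotting. Otherwise your constructs start accumulating alongside Q97, which aggregates within hours, and a working truncation may produce only stray colonies. You would then call a dispensable domain essential. The extra time probably lets Rnq1 seeds dwindle and protected cells multiply.

Remake the full-length strain on Monday too, since the old one may have lost its seeds. Use one host stock for everything, adding Hsp104 and empty vector.

This approach has been tried on few genes, so run those controls first. Adjust the induction time until Hsp104 fills its spots and vector remains inhibited.

Next, spot density-matched tenfold dilutions from both galactose and lactate cultures on selective galactose and glucose. Draw your map mainly from reproducible, even growth after preinduction. Those cultures may look unequal on glucose because Q97 kills cells overnight. On the directly spotted plates, tally single colonies against vector as supporting evidence.

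Finally, retransform the active truncations and verify that Q97 is still expressed.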